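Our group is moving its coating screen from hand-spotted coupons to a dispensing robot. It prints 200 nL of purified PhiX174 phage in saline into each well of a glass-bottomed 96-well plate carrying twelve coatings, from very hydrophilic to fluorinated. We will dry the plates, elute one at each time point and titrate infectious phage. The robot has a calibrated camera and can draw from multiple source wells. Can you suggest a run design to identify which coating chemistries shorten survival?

Program the robot to deliver equal infectious units per wetted area. Precise volumes alone will not achieve that, because a drop spreads on a hydrophilic coating and beads on a fluorinated one. Sparse deposits become undetectable sooner, so your hits could simply be the most wettable coatings. Miniaturizing does not help, since footprints at 20° and 100° differ nearly fivefold at 200 nL, just as they do at 2 µL.

1. Print saline onto each cleaned coating and measure footprints with the camera, using your actual dispensing volume.
2. Have the software compute concentration × volume / total wetted area. Do not let it substitute the well's floor area.
3. Select a common density that puts every well several logs above detection. If you can pattern equal areas that the liquid fills without retracting or escaping, dispense the same dose and volume into each. Otherwise, assign each coating its own source well at target density × footprint / drop volume. For 10⁵ PFU/mm², a 2.5 mm² footprint needs 1.25 × 10⁶ PFU/µL, and a 0.5 mm² footprint needs 2.5 × 10⁵ PFU/µL. Log and report the unequal doses and drying times.
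4. Reserve wells on every coating for a tenfold lower density.
5. Store plates at one temperature and humidity, eluting from the moment of printing until titers disappear. Model log titer against log time without time zero, and allow the line to bend. Extract the crossing time at a common detection limit, with its confidence interval.
6. Display log survival time against log density. Coatings on a shared curve are probably ranked by density, so pursue those lying below it. On one coating, also compare one spot with four separate spots of the same inoculum. Their densities are equal, so survival should be similar.

That check matters because printed arrays extend a method supported only on glass and coated glass, and drying speed may account for part of the effect.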